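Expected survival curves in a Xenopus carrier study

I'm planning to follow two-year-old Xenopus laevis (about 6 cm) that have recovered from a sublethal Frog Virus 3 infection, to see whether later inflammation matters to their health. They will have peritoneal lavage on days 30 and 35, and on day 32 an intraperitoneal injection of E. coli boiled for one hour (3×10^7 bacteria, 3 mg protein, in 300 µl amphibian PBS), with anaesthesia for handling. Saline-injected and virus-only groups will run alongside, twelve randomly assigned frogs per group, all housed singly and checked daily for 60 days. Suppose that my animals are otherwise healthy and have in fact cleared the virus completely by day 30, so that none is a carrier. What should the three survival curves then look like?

With no virus left to reactivate, all three groups should survive. Could the procedures themselves kill frogs? That would take serious injury or overwhelming inflammation. Healthy adult Xenopus tolerate brief anaesthesia and lavage well, and 300 µl is only roughly 1 to 2% of body mass. Boiled E. coli cannot establish an infection, and frogs are far less sensitive to endotoxin than mammals, so the injection should cause only transient peritoneal inflammation.

All three curves should therefore stay flat and overlapping, at or near 100% through day 60, with no drop after day 32. An incidental death would lower one curve by about eight percentage points without indicating a treatment effect.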